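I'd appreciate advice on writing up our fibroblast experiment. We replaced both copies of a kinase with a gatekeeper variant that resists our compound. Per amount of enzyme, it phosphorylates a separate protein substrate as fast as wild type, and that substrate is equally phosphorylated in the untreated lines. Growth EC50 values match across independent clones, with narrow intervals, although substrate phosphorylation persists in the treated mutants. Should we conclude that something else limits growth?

The standard reading takes an unshifted EC50 as off-target action, which can mislead when a weakened mutant makes cells depend on a backup kinase that the drug also inhibits. Your variant phosphorylates its substrate normally, both in the tube and in cells, so there is no shortfall for a backup to cover.

Go ahead as usual. Calculate R = EC50(mutant)/EC50(wild type), with a confidence interval from the log ratios of independent experiments. Report that keeping this kinase active does not rescue growth, so another target probably sets the compound's potency. You need no additional inhibitor panel.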